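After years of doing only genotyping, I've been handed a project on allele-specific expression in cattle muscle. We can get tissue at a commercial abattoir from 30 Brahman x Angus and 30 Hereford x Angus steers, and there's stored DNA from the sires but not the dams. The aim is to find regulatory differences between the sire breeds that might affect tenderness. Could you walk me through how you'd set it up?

I'd compare paternal with maternal expression within each steer, then ask where that ratio differs between the crosses, with the Angus allele as the common yardstick. Check the sire numbers first. Aim for at least six to ten per breed, since with two or three you can't separate breed from bull.

You can manage without the dams. Wherever a steer is heterozygous and his sire homozygous, you know the paternal allele, and phasing resolves most other sites. I'd sequence the sires at 20 to 30x and the steers at 10 to 15x, confirming paternity as you go. A high-density array with imputation is cheaper, provided the reference panel includes indicine cattle. Avoid genotyping from RNA alone, because strongly imbalanced genes look homozygous.

Have both crosses finished together and interleaved on each kill day, since conditions only cancel from the ratio if they affect both alleles equally. Take longissimus from the same site at a fixed time, ideally within 30 minutes of death and before electrical stimulation. Freeze duplicate small pieces in liquid nitrogen, or use thin slices in RNAlater if the plant won't allow it. A practice visit is well worth it. Record kill day and order, time to freezing, ultimate pH, carcass weight and implant history, and arrange now for a steak from each animal for shear force after 14 days' ageing.

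Make stranded poly(A) libraries in mixed batches, aiming for RIN 7 or better and about 50 million 150-base read pairs each. If the RNA is poorer, use ribosomal depletion throughout. Align with STAR and WASP filtering, which matters because the standard reference is a Hereford and Brahman reads map less well. Sum counts by parental haplotype for each gene, require about 20 informative reads per animal, and fit a beta-binomial model with sire breed and kill day fixed and sire random. Kill order may matter little in muscle, but check whether adding it changes the breed effects.

Imprinted genes will be skewed in both crosses, so rely on the contrast between them. Name CAST and CAPN1 as candidates in advance, and treat associations with shear force as exploratory, since 60 animals will give you a shortlist to test in a larger population.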